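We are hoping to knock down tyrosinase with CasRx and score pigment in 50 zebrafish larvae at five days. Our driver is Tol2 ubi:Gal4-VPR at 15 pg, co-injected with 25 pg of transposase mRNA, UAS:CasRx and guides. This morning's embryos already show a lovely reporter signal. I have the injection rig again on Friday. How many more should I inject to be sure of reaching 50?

Spend Friday recloning instead. Despite today's signal, expect essentially all these embryos to die by day five, and any survivors probably to express too little for knockdown. Replace the driver with QF-VPR and put CasRx under QUAS. VPR stays the same, but exchanging Gal4's DNA-binding domain for QF's lets most embryos tolerate ubiquitous Tol2 expression. If Gal4 is essential, test an inducible or pigment-cell promoter. Confirm your own dose limit by titrating from 1 to 15 pg with transposase, and scale up only once healthy five-day larvae show both fluorescence and pigment loss.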